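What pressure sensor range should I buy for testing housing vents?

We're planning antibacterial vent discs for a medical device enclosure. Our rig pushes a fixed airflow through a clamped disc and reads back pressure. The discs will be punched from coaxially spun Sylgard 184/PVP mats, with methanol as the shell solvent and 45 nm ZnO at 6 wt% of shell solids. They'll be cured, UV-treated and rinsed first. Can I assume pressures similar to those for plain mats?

Best answer: No. Those discs will be close to airtight, which your rig will register as very high back pressure or an inability to reach the set flow. You won't spot trouble in pictures taken with the PVP on, and the rinse will strip out much of your ZnO too.

Fix the fabrication before shopping. Run the shell feed without particles, with the collector at 100 °C, and leave the fibers at that heat for another 24 hours. Wash in 5 mL of ethanol three times. Only then add ZnO, by covering a 6 cm mat with 9.1 mL of a 0.108 mg/mL suspension in isopropanol and shining 365 nm light on it at 5 mW/cm² for two hours. You'll retain more particles, get bacterial killing under UV, and see little airflow penalty in most mats.

Punch discs from fully washed material, including several separate plain mats, as their resistance varies a lot. Check particle filtration independently. Buy the sensor to cover the pressures you get from those remade discs.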